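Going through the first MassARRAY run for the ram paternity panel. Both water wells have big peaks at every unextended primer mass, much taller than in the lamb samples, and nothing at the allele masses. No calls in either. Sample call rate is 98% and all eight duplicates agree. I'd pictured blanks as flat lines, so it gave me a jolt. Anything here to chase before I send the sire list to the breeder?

There's nothing to chase, because that is what a good MassARRAY blank looks like. The extension primers go into every well, and with no template to extend on, they stay at their original masses. They're taller than in the lamb samples because a successful reaction converts much of the primer into allele products.

Contamination would show as peaks at the allele masses, usually with calls, and you have neither. A flat line would actually be less reassuring, since it would suggest that the well missed its extension mix or didn't spot onto the chip.

With a 98% call rate and all eight duplicates agreeing, the genotyping looks sound, so go ahead and send the sire list. Save one of those water spectra as a reference for future runs.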